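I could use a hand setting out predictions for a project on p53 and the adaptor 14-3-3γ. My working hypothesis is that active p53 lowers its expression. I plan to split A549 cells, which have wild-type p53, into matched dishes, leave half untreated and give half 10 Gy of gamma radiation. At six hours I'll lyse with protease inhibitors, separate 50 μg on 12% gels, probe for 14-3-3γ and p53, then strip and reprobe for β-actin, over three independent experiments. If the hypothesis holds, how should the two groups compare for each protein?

The straightforward prediction is more p53 and less 14-3-3γ after irradiation. A dose of 10 Gy activates ATM, which stabilises wild-type p53 within a few hours, so your harvest should catch it elevated and active.

Could radiation lower 14-3-3γ by another route? General damage is unlikely to do so at six hours, when A549 cells are beginning to arrest but remain attached and viable. Loading equal protein and normalising to β-actin also accounts for any broad loss of material. A specific p53-independent decrease would push in the predicted direction, so it would not change this comparison, although excluding it as the cause would later take p53-depleted cells.

The straightforward prediction therefore holds. Across your three experiments, irradiated dishes should show a clearly stronger p53 band, a weaker 14-3-3γ band and unchanged β-actin compared with untreated dishes. Expect the fall in 14-3-3γ to be partial and possibly modest, since its size depends on how much existing protein turns over in six hours.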